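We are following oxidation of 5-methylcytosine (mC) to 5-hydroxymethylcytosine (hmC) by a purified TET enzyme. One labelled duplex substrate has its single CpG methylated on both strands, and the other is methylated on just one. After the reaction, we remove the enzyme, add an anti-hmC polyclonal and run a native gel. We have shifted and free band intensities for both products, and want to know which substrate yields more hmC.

Most people would first compare the shifted fractions and call the larger one the higher yield. To see what that assumes, consider how a band forms.

A molecule shifts only if the antibody holds it. Let p be the proportion of duplexes with a given pair of cytosines at the CpG, and b the fraction of that type bound. With antibody in excess and negligible background:

Shifted fraction = p(hmC/C) × b(hmC/C) + p(hmC/mC) × b(hmC/mC) + p(hmC/hmC) × b(hmC/hmC).

One oxidation turns the fully methylated substrate into hmC/mC and the other into hmC/C. Early in the reaction, the ratio of shifts therefore equals the true yield ratio multiplied by b(hmC/mC)/b(hmC/C).

That multiplier can be large, because an antibody may bind hmC/mC well and hmC/C hardly at all, even when concentrated. Equal yields would then look like a strong enzyme preference. An unreacted methylated control only measures b(mC/mC), which does not appear in the multiplier. The relevant terms must be measured directly.

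1. Obtain hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C standards in your substrate's sequence.
2. Anneal them with excess unlabelled strand, since stray labelled single strands could inflate b. Keep single-stranded hmC as a separate positive control.
3. Combine about 0.75 nM probe with antibody at 1:100 and 1:200 and a few micromolar nonspecific competitor duplex. Leave overnight at 4°C, then run a cold native gel.
4. Extend the titration and compute b = shifted/(shifted + free).
5. Compare b(hmC/mC) with b(hmC/C). A gap without appreciable mC/mC binding shows that the opposite cytosine affects detection.

If b(hmC/C) is near zero, dividing by it mostly amplifies noise. Instead, fully denature the products and immunoprecipitate alongside an IgG control, comparing the same labelled, originally methylated strand. This gives up pairing information but removes the multiplier.

The preference is known from only one polyclonal and has no established mechanism, so use b values from your own lot and sequence.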